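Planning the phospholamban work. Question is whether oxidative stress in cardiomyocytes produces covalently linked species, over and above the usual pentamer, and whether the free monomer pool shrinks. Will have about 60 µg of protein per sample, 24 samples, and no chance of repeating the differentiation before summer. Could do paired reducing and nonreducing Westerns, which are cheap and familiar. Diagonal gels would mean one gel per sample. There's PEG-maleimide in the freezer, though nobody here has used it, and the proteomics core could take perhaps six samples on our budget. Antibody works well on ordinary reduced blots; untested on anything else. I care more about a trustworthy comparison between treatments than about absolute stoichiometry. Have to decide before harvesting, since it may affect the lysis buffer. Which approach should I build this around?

I'll build this around paired reducing and nonreducing Westerns, with thiols blocked at harvest. Diagonal gels compare poorly across 24 samples, and PEG-maleimide measures thiol availability rather than linkage.

I'll rinse with cold PBS containing 20 mM NEM, then lyse in 50 mM HEPES pH 7, 2% SDS, 1 mM EDTA, fresh 50 mM NEM, and protease and phosphatase inhibitors, without reductant.

First I need a pilot on spare cells or heart tissue, with and without oxidant, to check nonreduced detection, linear loading and heating. The ordinary pentamer survives SDS but largely dissociates on boiling, so boiled pairs test covalent linkage, while unboiled nonreduced lanes show free monomer. If detection is poor or phosphorylation-sensitive, I'll change antibody.

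At about 5 µg per lane, those three conditions in duplicate use 30 µg, leaving half in frozen aliquots. I'll use Tricine gels, 0.2 µm PVDF and total protein normalization, with treatments balanced across gels, a pooled reference on each and reduced lanes kept apart.

Bands that survive boiling but disappear with 100 mM DTT indicate disulfides, while induced bands surviving both suggest other crosslinks or aggregation. I'll compare each species across treatments, relative to reduced total, since antibody binding may differ between species. Proteomics can wait for a band worth identifying.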